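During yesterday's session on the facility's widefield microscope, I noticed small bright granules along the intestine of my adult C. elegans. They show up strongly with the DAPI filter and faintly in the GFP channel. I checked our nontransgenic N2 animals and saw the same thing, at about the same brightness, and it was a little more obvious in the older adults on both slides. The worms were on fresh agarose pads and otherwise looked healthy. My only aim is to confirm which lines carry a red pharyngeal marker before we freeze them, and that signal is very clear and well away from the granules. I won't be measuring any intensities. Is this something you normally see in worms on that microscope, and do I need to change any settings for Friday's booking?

Yes, this is normal in worms on any widefield fluorescence microscope, and you don't need to change anything for Friday. You are seeing gut granules, which are lysosome-related organelles in the intestinal cells. They naturally fluoresce blue under UV excitation, show more faintly through GFP filters, and often look more obvious in older adults. Finding them at the same brightness in N2 confirms that they have nothing to do with your transgenes.

Since your red pharyngeal signal is clear and well separated from them, keep the same red filter and exposure, and skip the DAPI and GFP channels. A quick look at N2 with those settings is all the negative control you need.

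While you have the lines on the scope, look at 20 or so animals from each and note whether all or only some are red. A homozygous integrated line should be uniformly positive, whereas an extrachromosomal array is lost from some animals each generation. For array lines, start the freezing plates from red animals, freeze when they have just starved and are full of L1s and L2s, and check that a test thaw gives you red worms back.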